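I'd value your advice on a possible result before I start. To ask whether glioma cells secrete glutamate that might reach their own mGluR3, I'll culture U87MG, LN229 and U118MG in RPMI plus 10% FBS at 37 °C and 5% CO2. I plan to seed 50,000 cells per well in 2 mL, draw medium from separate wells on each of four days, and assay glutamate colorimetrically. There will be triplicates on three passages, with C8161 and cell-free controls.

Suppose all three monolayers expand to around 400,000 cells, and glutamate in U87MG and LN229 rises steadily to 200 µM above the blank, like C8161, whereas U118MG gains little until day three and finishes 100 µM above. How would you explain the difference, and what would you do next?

Let me start with amounts. An extra 200 µM in 2 mL is 400 nmol of glutamate. Could dying cells have spilled that much? At roughly 2 pL per cell and 10–20 mM internal glutamate, 400,000 cells hold about 8–16 nmol. Lysing the whole monolayer would add only 4–8 µM, and yours are expanding eightfold, so lysis cannot explain even the U118MG result. This requires sustained production and export by living cells.

The likely route is conversion of glutamine to glutamate, followed by exchange for cystine through xCT. The medium records release minus uptake, so U118MG could have less xCT or glutaminase activity, or more reuptake. Similar final counts make cell number a weaker explanation, although later growth could contribute to the lag. Its late rise could also mean that export overtakes uptake as the cultures become denser.

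As for mGluR3, it responds to low micromolar glutamate, and RPMI already supplies about 140 µM, so receptor experiments will need glutamate-free medium with dialysed serum.

I would conclude that all three lines secrete glutamate, with lower and later net release from U118MG. Next, I would measure release per cell over a few hours in fresh medium on days one and four, with and without cystine or an xCT inhibitor, and with the uptake blocker TBOA. Alongside xCT protein levels, that should tell you whether U118MG exports less or recaptures more.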